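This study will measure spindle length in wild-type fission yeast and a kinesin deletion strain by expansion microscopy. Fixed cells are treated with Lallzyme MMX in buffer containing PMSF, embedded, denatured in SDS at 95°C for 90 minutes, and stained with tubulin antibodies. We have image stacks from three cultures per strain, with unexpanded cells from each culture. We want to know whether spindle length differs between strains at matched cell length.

We first considered whether the preparation could compromise the length scale. PMSF becomes a concern when proteinase K is kept minimal to preserve a fluorescent protein. Lallzyme's weak protease activity then appears to provide part of the homogenization, and blocking it can leave cells small or distorted. Our samples are homogenized by hot SDS, which unfolds and separates proteins without relying on proteolysis. The preparation therefore stands, and we will use the standard analysis.

1. For each gel, we will divide mean expanded cell width by mean unexpanded width to obtain the expansion factor, and confirm that nuclear diameter scales similarly.
2. With strain labels hidden, we will exclude torn cells and hourglass shapes, the latter indicating residual wall.
3. We will trace spindle and cell lengths in three dimensions and divide both by the gel's factor.
4. We will model spindle length against strain and cell length, with culture as a random effect, and report the strain difference with its 95% confidence interval.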